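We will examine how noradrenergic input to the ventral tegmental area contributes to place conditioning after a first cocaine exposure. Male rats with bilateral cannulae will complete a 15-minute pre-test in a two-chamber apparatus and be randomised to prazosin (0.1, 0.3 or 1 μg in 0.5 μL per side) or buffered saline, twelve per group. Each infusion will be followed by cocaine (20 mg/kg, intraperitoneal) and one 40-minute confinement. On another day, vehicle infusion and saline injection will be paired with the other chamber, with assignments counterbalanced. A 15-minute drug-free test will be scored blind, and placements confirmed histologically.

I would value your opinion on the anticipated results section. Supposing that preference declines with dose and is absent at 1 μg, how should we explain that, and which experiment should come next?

Alpha-1 receptors in the ventral tegmental area support dopamine neuron excitation, and cocaine raises the noradrenaline available to them. Intraperitoneal cocaine acts within minutes, and local blockade should cover much of the 40-minute pairing while being gone by testing. An effect would therefore arise during acquisition.

Prazosin is paired only with the cocaine chamber, so an aversion could subtract from an intact preference. To erase it, a single infusion would have to produce avoidance as large as cocaine's attraction, roughly 100 to 200 seconds. Infusion discomfort is matched between chambers, and removing one modulatory input is much milder than silencing dopamine neurons. Complete cancellation is thus the less likely explanation, although this design does not measure it.

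The amounts also deserve a check. One microgram in 0.5 μL is about 5 mM, beyond what prazosin readily dissolves to in neutral saline, so the top dose needs a verified clear solution, with any cosolvent matched in controls. Even a hundredfold dilution leaves a nominal concentration far above its nanomolar affinity. Tissue binding and clearance lower the free level considerably, but the dose response may partly reflect the extent and duration of blockade, and cannot itself prove receptor selectivity. Systemic escape is minor, since 2 μg is roughly 0.007 mg/kg, far below usual behavioural doses.

The anticipated result is best explained as prazosin dose-dependently preventing acquisition of cocaine place preference, probably by reducing alpha-1 facilitation of dopamine signalling. It would not distinguish reduced reward from impaired association. The next experiment should pair 1 μg prazosin alone against vehicle on the same schedule, with neither preference nor aversion expected. A structurally different alpha-1 antagonist and measurement of cocaine-evoked accumbens dopamine would then test the mechanism.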